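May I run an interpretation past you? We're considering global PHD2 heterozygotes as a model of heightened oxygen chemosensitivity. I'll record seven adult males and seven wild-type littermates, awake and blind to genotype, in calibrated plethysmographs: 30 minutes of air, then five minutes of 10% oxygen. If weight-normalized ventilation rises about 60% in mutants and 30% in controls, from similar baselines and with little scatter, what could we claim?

Our plethysmograph senses pressure swings from breathing, so we are measuring the whole response, from lung to carotid body to respiratory muscle. Let's suppose oxygen sensing were normal in the mutants. What else could double the rise?

Poorer gas exchange could lower their arterial oxygen further. Because the response curve is steep here, several mmHg might matter. However, we would need a consistent lung defect that leaves resting ventilation unchanged, and we have no particular reason to expect one in heterozygotes. Meanwhile, their extra breathing raises oxygen and lowers carbon dioxide, restraining the response. Reduced PHD2 stabilizes HIF, which gives us a much more direct explanation through the carotid body.

Mice also lower their metabolism and temperature in hypoxia, which affects ventilation and calculated tidal volume. But temperature changes little in five minutes, and we would need a large genotype difference in metabolic suppression to explain 30 percentage points. That seems less likely too.

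So we can claim that adult male PHD2 heterozygotes have an enhanced acute hypoxic ventilatory response, about twice the control increase, supporting their use as a model of heightened oxygen chemosensitivity. Locating the effect in the carotid body would take nerve recordings or a tissue-specific deletion.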